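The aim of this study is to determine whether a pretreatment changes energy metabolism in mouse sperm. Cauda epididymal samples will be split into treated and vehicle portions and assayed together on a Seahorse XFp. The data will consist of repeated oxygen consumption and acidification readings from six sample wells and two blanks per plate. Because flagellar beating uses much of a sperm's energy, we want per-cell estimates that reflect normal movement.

**Design.** Each uncoated well will contain about 8 × 10⁶ freely swimming sperm in 200 µl of modified Tyrode's medium, with NaCl in place of HEPES and bicarbonate. Only the 2 µl beneath the probe is measured, so a conventional million-cell load would yield little signal. Tethering would alter movement and is unnecessary, since mixing reoxygenates even this dense suspension.

**Data selection.** Following a 12-minute equilibration, mixing, waiting, and measuring will last two, one, and three minutes respectively. The endpoint will be the mean of the third through sixth cycles, as earlier readings tend to be unsettled.

**Acceptance.** Evidence for this load is limited to a single strain. We will therefore require full oxygen rebound and level vehicle traces, repeating runs with longer mixing or fewer sperm if rebound fails.

**Calculation.** A mixed 10 µl sample taken from each well after the assay will give its concentration. Treated and vehicle portions will be compared using rate / (sperm per µl × 2 µl). The total well count would include the 99% of cells that went unmeasured. We will inspect both groups for settling, which could mimic higher metabolism.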